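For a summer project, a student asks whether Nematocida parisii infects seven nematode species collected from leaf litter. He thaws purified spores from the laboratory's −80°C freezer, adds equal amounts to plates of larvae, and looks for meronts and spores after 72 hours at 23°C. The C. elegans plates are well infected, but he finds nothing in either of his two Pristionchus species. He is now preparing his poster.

Spores stored at −80°C can lose the ability to infect a marginal host while still infecting a permissive one.

Question 1. Do the C. elegans plates show that the Pristionchus species are non-hosts?

Answer. They do not. C. elegans is so easily infected that even weakened spores may pass this check. His positives count, but his negatives are unresolved.

Question 2. What should he do before printing?

Answer. He should purify spores from live cultures, then filter, count and plate them that day without freezing. He needs at least two strains per species at equal doses, plus a higher dose, C. elegans and spore-free plates. He should score at 72 hours and recheck negatives at 120.

Question 3. How should he word the outcome?

Answer. Infection by fresh spores alone means "weakly susceptible." Zero among n animals means "no infection detected," with a 95% upper bound near 3/n for that inoculum. The storage effect is poorly documented, so before blaming the freezer he should test a single preparation both fresh and stored, with doses and strains unchanged.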